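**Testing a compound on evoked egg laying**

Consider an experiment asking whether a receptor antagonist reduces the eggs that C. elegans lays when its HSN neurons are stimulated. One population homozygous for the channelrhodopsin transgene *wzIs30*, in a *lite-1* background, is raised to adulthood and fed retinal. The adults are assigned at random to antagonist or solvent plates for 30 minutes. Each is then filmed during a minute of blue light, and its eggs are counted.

The two groups can be compared directly. Score the videos blind, and report the difference in mean egg count with a confidence interval, together with latency and the fraction of nonresponders. Include animals raised without retinal to confirm that the response requires the channel, and repeat on separate days.

More preparation is needed when this assay compares genotypes. Homozygous *wzIs30* disturbs HSN development in some animals, and a mutation may make that damage more likely, so that a developmental fault passes for weak signaling. Such comparisons call for heterozygotes, bred from transgene-homozygous fathers and otherwise identical mothers without the transgene, and for inspection of the HSNs in each genotype.

Here, however, there is only one genetic background, and the animals were randomized after their HSNs had developed. Any malformed neurons fall into the two groups by chance. They may add a little scatter, but they cannot systematically favor either treatment. No crosses are needed, and a reproducible fall in egg count can be attributed to the compound.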